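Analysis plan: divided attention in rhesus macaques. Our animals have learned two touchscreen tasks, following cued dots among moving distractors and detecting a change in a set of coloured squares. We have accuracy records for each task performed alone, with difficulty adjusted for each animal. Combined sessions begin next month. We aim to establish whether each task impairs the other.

Combined trials will present tracking cues and colours simultaneously, end with both probes together, and only then signal one randomly chosen question. Placing tracking inside the memory delay could shift the cost onto memory and conceal tracking's loss, despite calibration and even with tracking answered first. For each animal and task, we will compute logit(single accuracy) minus logit(dual accuracy), using identical displays. Two positive costs will indicate mutual interference, possibly including competition at encoding. Because this reasoning rests on small human samples, we will inspect every animal separately.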